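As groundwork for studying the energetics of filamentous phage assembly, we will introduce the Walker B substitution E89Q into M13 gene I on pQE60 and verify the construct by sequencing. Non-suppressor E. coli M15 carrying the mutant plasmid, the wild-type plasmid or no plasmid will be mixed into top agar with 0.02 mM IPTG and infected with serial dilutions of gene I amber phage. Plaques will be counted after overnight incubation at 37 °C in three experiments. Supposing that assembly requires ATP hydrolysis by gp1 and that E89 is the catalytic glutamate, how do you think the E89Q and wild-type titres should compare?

The amber phage cannot make full-length gp1 in a non-suppressor host, so plaque formation depends on the plasmid copy. Provided the M15 stock carries the F factor needed for any M13 infection, wild-type gene I should complement and give a high titre. Low IPTG is sensible because excess gp1 harms the host. The plasmid-free plates will show the background from revertants in the phage stock.

A catalytic Walker B glutamate activates water for attack on ATP. Replacing it with glutamine usually preserves nucleotide binding while slowing hydrolysis drastically. A plaque needs repeated rounds of phage production, so slight residual activity is unlikely to produce one.

Could E89Q instead fail because the protein does not accumulate? This is a nearly isosteric substitution, expressed from the same promoter and translation signals as the wild type, so destabilisation is unlikely. It would also lower the titre, leaving the prediction unchanged. An immunoblot would support a later argument from the plaques back to mechanism, but here the catalytic role is the premise.

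A few plaques may still appear on the mutant lawn through reversion or recombination with the plasmid that repairs the amber site. These would not indicate that E89Q is active.

The E89Q titre should therefore be far below the wild-type titre in all three experiments, probably by several orders of magnitude, and at or near the no-plasmid background.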